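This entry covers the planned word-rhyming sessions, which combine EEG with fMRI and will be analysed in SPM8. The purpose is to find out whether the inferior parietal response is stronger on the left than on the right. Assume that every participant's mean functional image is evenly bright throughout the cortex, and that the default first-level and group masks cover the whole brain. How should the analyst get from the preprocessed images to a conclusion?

1. Record the coverage and keep the mean images with the results. In EEG-fMRI, cortex sometimes appears dark enough to fall below SPM's intensity cutoff, and the untested patch can make a bilateral response seem one-sided. Here the images are evenly bright and the masks are complete, so nothing has been discarded.

2. Keep the normalised, smoothed images and default masking as they are. Rescaling to the group mean serves to recover excluded cortex, and these data have none to recover.

3. Fit the usual first-level models and calculate the contrast between rhyming and the control task. This provides a response estimate for each participant throughout the brain.

4. Extract the mean contrast from matching left and right inferior parietal regions defined in advance. Choosing them independently of the activation map avoids favouring either side.

5. Run a paired test on those values, because significance on one side alone does not establish a difference. Report the estimated difference and its confidence interval as the answer to the lateralisation question.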